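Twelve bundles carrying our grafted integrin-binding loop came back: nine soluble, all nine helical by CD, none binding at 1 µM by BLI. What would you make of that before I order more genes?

My best bet is that the scaffolds fold but hold the loop in the wrong shape or too close to the bundle. CD reports helix content and says little about the loop or how the helices pack. Still, nine out of nine failing could be the assay, so rule that out before ordering.

Integrins need divalent cations and often sit in a low-affinity state. Repeat in Tris or HEPES saline with 1 mM MnCl2, without EDTA or phosphate, alongside a natural ligand or the loop's parent protein. Immobilize the bundles and put the integrin in solution, since the larger partner gives much more signal. An EDTA control should abolish real binding.

If the positive control fails, fix the integrin or buffer first. If it works, test the bundles at 10 to 50 µM in competition against that ligand, because grafts often start out too weak to see at 1 µM. Any hit is worth optimizing.

If they're still negative, superimpose each model's loop on the bound ligand structure, looking for clashes with either integrin subunit, buried binding residues and mismatched anchor spacing. Then order a small set on your best two or three scaffolds, varying the flanks by zero to three residues and including a disulfide-closed loop. Also try a disulfide joining the far ends of the two helices that carry the loop. Even a stable bundle can splay, and tying those ends may bring the loop into its binding shape. The best site is hard to predict, so compare each variant's binding with its parent's. Should those fail too, randomize the flanks and select by yeast display.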